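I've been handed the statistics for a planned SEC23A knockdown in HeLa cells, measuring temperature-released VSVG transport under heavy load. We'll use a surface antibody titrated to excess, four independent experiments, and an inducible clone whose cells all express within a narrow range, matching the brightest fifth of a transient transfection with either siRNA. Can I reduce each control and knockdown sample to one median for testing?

Running short of antibody would flatten the surface signal, but ours will be in excess.

What makes me pause is using one number to describe a partial loss of capacity. Wherever many individuals have capacity to spare, they mask the few that are struggling. After transient VSVG transfection, SEC23A knockdown takes only about 10% off transport in the modestly expressing majority, probably thanks to SEC23B, which obscures a drop of about 30% in the bright cells.

That masking needs a lightly loaded group, and this clone has none. Every cell already carries the load that we want to study, so the median represents it.

I'll calculate background-corrected surface-to-total signal per cell and take one median per sample. For each experiment, I'll divide the knockdown median by the control median, then test the four log ratios against zero and report a single percentage inhibition.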